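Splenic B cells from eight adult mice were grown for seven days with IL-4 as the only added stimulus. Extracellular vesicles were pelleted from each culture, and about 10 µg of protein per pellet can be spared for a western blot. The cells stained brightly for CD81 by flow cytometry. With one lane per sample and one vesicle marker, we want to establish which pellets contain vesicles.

A hasty CD81 blot could declare good pellets empty. To see why, follow the signal from cell to membrane:

Band intensity ∝ protein loaded × marker per µg of pellet protein × detection efficiency.

Flow cytometry measures none of these terms. The middle one depends on what the cells export, which changes with stimulation. A week in IL-4 alone yields vesicles with reliably detectable CD9, whereas CD81 and CD63 often stay below detection. CD81 becomes strong with lipopolysaccharide (LPS), and CD63 with LPS plus IL-4.

A blank lane is informative only if a good sample would have produced a band. It follows that these pellets should be probed for CD9.

Run the 10 µg without reducing agent and look at 22–27 kDa. Serum can add CD9, so require a band clearly above identically processed cell-free medium. Also require calnexin, a debris marker near 90 kDa, to be undetectable in the pellet but visible in cell lysate.

The marker pattern has only limited, qualitative support, so try your antibody on a pilot pellet first.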